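A marine ecologist would naturally assume that a sterilizing filter catches all the microbes in seawater. In fact, many very small cells pass through, and a census of the filter shortchanges the groups to which they belong.

A physiologist may likewise take a dissected crab organ to be complete. But one molting hormone sits mostly in small patches that tear away easily, and losing them mimics hormone release. In each case, the chance of being collected is linked to the thing being measured.

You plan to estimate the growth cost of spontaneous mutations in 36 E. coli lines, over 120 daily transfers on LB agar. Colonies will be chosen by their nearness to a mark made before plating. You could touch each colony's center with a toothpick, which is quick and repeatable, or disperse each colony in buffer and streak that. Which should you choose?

Notice that one option samples a fixed part of something that isn't uniform. Doing so consistently makes the error consistent too.

| Whole | Kept | Missed | False impression |
|---|---|---|---|
| Seawater community | Larger cells | Smallest cells | Small types seem scarcer |
| Crab organ | Main trunks | Hormone-rich patches | Stores seem emptied |
| Colony | Starved center | Growing rim | Mutations seem costlier |

The last row's direction is a fact about these bacteria, probably arising because starvation favors survival over speed. That row also differs in that its bias is passed to descendants, so you must prevent it as you go.

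**What to remember:** The spot you touch imposes selection. Repeated center picking gives slower-growing, more stress-tolerant lines than edge picking, while edge picking understates the growth decline. Choose the buffer. At a fixed age, lift the entire colony with its rim, vortex it in 1 mL of sterile phosphate-buffered saline until no clumps remain, and streak promptly.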